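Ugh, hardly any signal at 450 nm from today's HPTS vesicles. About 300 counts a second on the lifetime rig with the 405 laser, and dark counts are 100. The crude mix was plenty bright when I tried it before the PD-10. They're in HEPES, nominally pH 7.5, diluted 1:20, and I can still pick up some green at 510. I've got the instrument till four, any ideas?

Your vesicles are probably fine. The 450 nm band comes from excited protonated HPTS, which loses its proton in about 100 ps in water, so nearly all the light emerges at 510. At pH 7.5, roughly half the dye is also already deprotonated. The crude mix was bright because typically 99% or so of the dye was outside the vesicles, and you've removed that and then diluted.

To check, dilute free HPTS in the same buffer to match the vesicles' 510 count rate, then compare 450/510 ratios after subtracting a buffer blank. Similar ratios mean you just need more photons. A somewhat higher vesicle ratio is fine too, since dye inside PC vesicles can lose its proton more slowly. A much lower vesicle ratio would make me check the pH. If 510 is also barely above background, suspect poor loading or recovery and try the neighbouring column fractions.

For today, go to 1:2 or neat in a small cuvette, detect at 440 to 445 nm and collect longer. At 1:2 you should get around 2,000 counts a second. Block laser scatter with a long-pass filter, avoid the water Raman band near 470, and record the instrument response and a blank, ideally empty vesicles, at the same settings.

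If it's still too dim, spend the remaining time at 510, where the rise reports proton transfer if your response is fast enough. Next prep, load more dye and use pH 6 if the experiment allows.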